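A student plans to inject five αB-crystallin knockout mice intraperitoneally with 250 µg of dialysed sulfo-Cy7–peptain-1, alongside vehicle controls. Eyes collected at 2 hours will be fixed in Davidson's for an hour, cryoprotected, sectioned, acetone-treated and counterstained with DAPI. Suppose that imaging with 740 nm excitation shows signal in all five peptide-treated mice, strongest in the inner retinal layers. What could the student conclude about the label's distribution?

My first question is whether fixed retina could produce this signal by itself. Retina does autofluoresce, and aldehyde fixation adds to it, but mostly under ultraviolet and visible excitation. At 740 nm, neural retina is very dim. The main near-infrared source is melanin in the pigment epithelium and choroid, which is on the wrong side to explain an inner retinal maximum. Autofluorescence would also have to appear selectively in treated animals, since the vehicle eyes undergo identical processing. With matched imaging settings, I can reasonably dismiss it.

Next I wonder whether processing could create the pattern. Davidson's, cryoprotection and acetone may extract some unfixed material, but peptain-1 contains lysines through which formaldehyde can anchor it to nearby protein. Free sulfo-Cy7 should largely have been removed by dialysis, and any remainder would tend to wash out. I'd expect these steps mainly to weaken the signal, and see little reason for them to concentrate it in the inner layers.

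Blood deserves a thought too, because no perfusion is described and the retinal vessels occupy those layers. For circulating label to explain the result, though, I'd expect discrete vessel profiles and a bright choroid, allowing for pigment absorption. That looks different from fluorescence spread through tissue layers, so the student can check it in the same sections.

Provided the vehicle sections are dark as expected and the signal extends beyond vessel profiles, the student can conclude that the label reached the retina within two hours of intraperitoneal injection, and that the label retained after processing is most abundant in the inner layers. This is consistent with peptain-1 delivery in these knockout mice, although fluorescence alone does not establish that the peptide is still intact or inside particular cells.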